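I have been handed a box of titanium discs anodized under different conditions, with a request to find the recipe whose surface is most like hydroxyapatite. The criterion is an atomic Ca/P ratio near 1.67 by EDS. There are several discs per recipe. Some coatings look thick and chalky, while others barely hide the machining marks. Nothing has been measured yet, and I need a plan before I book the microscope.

My first thought is to load them face up, but what would that number represent? These coatings often have rough calcium phosphate over a titania-rich base. A 12 kV beam samples about 1–1.5 µm of dense apatite, and more if it is porous, so the thin ones would give me a blend. The chalky ones might be skewed by calcium-rich deposits or lost phosphorus X-rays, although that is conjecture. Face-on ratios can sit as much as 0.5 or so above sectioned ones, by different amounts for different recipes. I could easily pick the wrong winner, so I need flat sections where I control the depth.

I will get thin-film diffraction and face-on spectra for everything while it is still whole, without eliminating any recipe on those ratios. Then I will cut at right angles to the coating, set the pieces in conductive resin, grind, and finish with diamond and colloidal silica. Images will give me the layer thicknesses and show whether I have preserved the outer edge.

Each recipe needs three or more separate line scans from the metal through the coating, ideally on different discs, since overlapping points along one line are not repeats. I will use 12 kV and 5,000–10,000×, with about three points per micrometer, or ten for thin coatings.

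The averaging window deserves the most care. Falling titanium with level calcium and phosphorus marks the outer layer, and the loss of both into resin marks the surface. I will take the 2 µm just inside that surface, skipping voids and resin and stopping short of the inner layer. A coating near 1 µm gets a 0.5 µm window, with some mixing unavoidable. Each scan yields Ca/P = mean Ca at% / mean P at%, and each recipe gets a mean and spread.

I cannot claim absolute accuracy, since this approach rests on limited agreement with diffraction. I will test my ranking against my own patterns and run infrared for carbonate, which can lift apatite above 1.67. A value of 1.5 could be tricalcium phosphate, and even 1.67 could be a mixture. The face-on numbers will go in the report too, in case wet polishing leaches calcium salts.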